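Bayesian gene-flow tests are meant to detect ancient interbreeding. With weak signals and one sequence per species, decisive support can vanish when more species are included, possibly because the sequences blend parental copies.

Mortality curves divide a treatment's benefit into lower initial risk and slower aging. That division can shift between cohorts, probably because the fitted terms trade off. Both analyses look certain while one influential choice stays fixed.

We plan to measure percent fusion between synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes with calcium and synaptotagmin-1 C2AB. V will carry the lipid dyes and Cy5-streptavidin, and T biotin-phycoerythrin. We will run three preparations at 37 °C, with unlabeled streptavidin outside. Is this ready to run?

All three preparations share one probe placement, so, like the species set or cohort, it contributes nothing to the error bars. This placement tends to give the stronger signals, for unproven reasons, and could make fusion look securely efficient. Both lipid and leakage-protected content signals can fall sharply with the probes reversed, so amend the plan.

1. Also prepare T with 1.5 mol% of each dye plus Cy5-streptavidin, and V with biotin-phycoerythrin.
2. Confirm that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra.
3. Run both pairs together for every preparation, and report them separately.
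4. If they differ beyond preparation variability, quote neither, nor their average, as percent fusion.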